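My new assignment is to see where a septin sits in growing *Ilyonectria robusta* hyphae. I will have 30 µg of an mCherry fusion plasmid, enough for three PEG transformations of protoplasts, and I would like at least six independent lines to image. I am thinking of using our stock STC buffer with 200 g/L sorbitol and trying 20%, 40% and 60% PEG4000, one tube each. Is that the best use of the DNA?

That series would spend all my plasmid for little or nothing. Sorbitol at this strength barely transforms *I. robusta* at any of those PEG concentrations, and sucrose is no rescue. The thing to change is the sugar. Mannitol with 40% PEG4000 gives something like 10–40 transformants per 10 µg, so a single tube should cover my six lines. Its lead over sorbitol presumably comes from the sugar itself rather than osmotic strength. Even mannitol gives almost nothing at 20% or 60% PEG, so I can drop those tubes.

I need 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), made up to a litre. That buffer is for suspending the protoplasts and also for dissolving the PEG, which means no borrowing PEG made up in the stock STC. Afterwards the cells get a night at 20 °C in recovery medium with 220 g/L mannitol before selection.

I will run two tubes in mannitol with 40% PEG4000, add a control without DNA, and keep the last 10 µg in the freezer.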